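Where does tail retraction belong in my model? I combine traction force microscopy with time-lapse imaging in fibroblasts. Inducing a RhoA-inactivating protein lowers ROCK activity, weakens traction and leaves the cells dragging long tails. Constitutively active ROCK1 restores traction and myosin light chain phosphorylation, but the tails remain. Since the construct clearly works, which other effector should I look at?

Knock down ROCK1 and ROCK2 separately before looking elsewhere. Your construct leaves ROCK2 suppressed, and the two may have different jobs, so restored traction validates only the ROCK1 branch. Provided your cells express both, confirm that each knockdown spares the other kinase, then measure traction and tails together. Combine the knockdowns if neither affects tails. Also restore RhoA activity during induction to test the shared regulator, remembering that it has other effectors. If tails follow ROCK2, try rescuing with active ROCK2. Meanwhile, report only that ROCK1 was insufficient.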